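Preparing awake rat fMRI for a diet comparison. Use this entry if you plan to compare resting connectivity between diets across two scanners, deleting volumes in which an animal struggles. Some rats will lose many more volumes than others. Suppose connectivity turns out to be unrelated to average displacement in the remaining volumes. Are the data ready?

Not yet. Human scans can pass that check while connectivity varies with frame loss, and rat scans might too. Heavily scrubbed subjects may give noisier or biased estimates, or a couple of atypical individuals may drive the correlations.

Correlate denoised connections across rats with deleted count and proportion retained as well as mean motion, comparing each against shuffled animals. Exclude corrupted scans, failed normalisations and retention below the whole dataset's Q1 − 3 × IQR. Repeat all three checks for each scanner and both together, and use those results to decide whether to compare diets.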